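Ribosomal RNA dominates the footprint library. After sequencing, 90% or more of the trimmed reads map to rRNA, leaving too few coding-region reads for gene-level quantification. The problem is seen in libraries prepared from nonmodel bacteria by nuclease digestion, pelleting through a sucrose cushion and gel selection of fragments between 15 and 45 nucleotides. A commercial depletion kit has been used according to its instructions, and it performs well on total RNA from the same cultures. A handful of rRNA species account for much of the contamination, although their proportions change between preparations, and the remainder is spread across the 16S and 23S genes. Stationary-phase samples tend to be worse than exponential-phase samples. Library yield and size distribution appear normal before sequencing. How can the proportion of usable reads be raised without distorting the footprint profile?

Use custom depletion against the fragments actually sequenced, because kits designed for intact rRNA often miss short digestion products. Pool contaminant profiles across preparations and growth phases, and design biotinylated antisense oligos against the top 20 to 50 regions. Hybridize after linker ligation and remove with streptavidin beads. Avoid RNase H depletion, which can bias footprints.

To reduce the diffuse background, titrate nuclease to the lowest dose that collapses polysomes. If it persists, collect monosomes from a gradient, since cushions also pellet free subunits. Keep the broad size selection, as narrowing it loses genuine footprints.

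Compare depleted and undepleted halves of one sample by shallow sequencing, checking gene counts, lengths and metagene profiles. Stationary samples may still need deeper sequencing, because hibernating ribosomes contribute rRNA without footprints.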